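## Opposite at onset, nearly in phase 60 ms later

Two conditions stimulated at opposite phases of a brain rhythm can come out nearly in phase just afterward, depending on how phase is estimated. This happens with loud, brief sounds locked to frontal EEG alpha. At the auditory P1, about 60 ms after onset, the usual acausal (zero-phase) filter and Hilbert transform put the conditions' mean phases roughly 40° apart. On the same recordings, a causal estimate, which uses only past samples, keeps them nearly opposite.

At onset, both methods put the mean phases on target. Correct onset phases therefore do not rule out the collapse, and the collapse does not mean that targeting failed. Reading it that way could lead you to retune a working system or discard good data. Be alert whenever you estimate phase shortly after a stimulus that evokes a response.

## Why the estimates disagree

A zero-phase filter uses future samples, over a span set by its bandwidth and order. The likely explanation is that later evoked activity leaks backward and pulls the conditions toward a common phase. Alternatively, the sound may really reset alpha while the causal estimate lags behind.

## Estimate phase both ways, at both times

Run causal and zero-phase estimates on the same trials. Compare the separation between conditions at onset and at the latency of your evoked component. If the methods agree at both times, the choice matters little.

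The endpoint-corrected Hilbert transform is a workable causal method, though it is not known to be more accurate after the stimulus:

1. Fourier transform a raw window ending at the time of interest.
2. Zero the negative frequencies and double the positive ones.
3. Multiply by the complex response of a causal band-pass filter spanning 0.75 to 1.25 times the person's alpha frequency.
4. Invert the transform and take the last sample's angle.

With this method, expect nearly opposite means at P1.

## Other rhythms and stimuli

Whether the collapse extends to quieter sounds, other senses, other rhythms or other recording sites is uncertain. Run the same comparison in those settings before interpreting poststimulus phase.

## Judge targeting at onset

If both methods are on target at onset but disagree later, keep your targeting and your data. Report the later phases labeled by method, and treat neither as the verified phase of the rhythm.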